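Read a camelina pilot hastily and you'd say that inoculating embryos with Agrobacterium does nothing for shoot formation. On unwounded embryos, that's true. Prick them first, though, and inoculation can increase the yield. The evidence is thin, and nobody knows whether bacteria, media or handling are responsible.

Now take stress granules, the clumps of RNA and protein in stressed cells. Splicing inhibitors suppress them, probably by depleting cytoplasmic messenger RNA, but resting cells have almost none to lose. In both cases, you see the effect only during a second challenge.

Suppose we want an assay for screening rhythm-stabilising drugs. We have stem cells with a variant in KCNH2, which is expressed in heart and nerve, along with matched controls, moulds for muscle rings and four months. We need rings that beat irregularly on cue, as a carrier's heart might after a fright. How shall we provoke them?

Notice that we're asking an isolated part to show a failure of the whole. If the provocation comes from something we've left out, the part will look sound. Our equivalent of the needle prick, or the cellular stress, is nerve activity. Use only a bath agonist and we could discard a useful line as having nothing to treat.

Here the analogy needs an addition, because the challenger itself carries the defect. KCNH2 variants can make sympathetic neurons hyperactive. With the few variants examined, isoprenaline makes beating more regular, while neuronal activation brings irregularity that propranolol doesn't prevent.

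So fuse a day-40 sympathetic organoid carrying your variant to each four-week ring, and culture for six weeks. Cast extras, since about a third may not respond. Before screening anything, confirm that interbeat variability rises: give 100 nM atropine to block cholinergic input, add 30 µM nicotine, and analyse the first 30 seconds.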